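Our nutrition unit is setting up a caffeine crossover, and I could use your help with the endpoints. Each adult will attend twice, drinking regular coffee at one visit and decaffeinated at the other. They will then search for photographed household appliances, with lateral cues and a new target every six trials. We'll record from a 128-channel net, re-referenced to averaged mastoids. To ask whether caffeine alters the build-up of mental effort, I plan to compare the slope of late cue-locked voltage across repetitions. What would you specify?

That slope is unsafe as an effort endpoint. As adults repeat a search for a photographed object, voltage at 475–700 ms becomes less negative while they get faster, make fewer errors and show less contralateral delay activity (CDA), a marker of working memory storage. A steeper slope after one drink would therefore not establish that effort accumulates faster. Extra channels and a crossover don't change this.

For each visit, apply a 200 ms pre-cue baseline and average presentations 1, 2, 3–4 and 5–6. View the scalp maps and check polarity at the sensors corresponding to Fz, Cz and Pz. Extract the N2 (Cz, 200–250 ms), N400 (350–450 ms) and late voltage (Cz, 475–700 ms) individually. Obtain CDA as the contralateral minus ipsilateral difference at your PO7/8 and P7/8 equivalents over 300–1000 ms.

Register the drink-by-presentation interactions in CDA, response time and accuracy as your tests of load and effort, and list the late slope as a secondary outcome called "change in voltage with repetition".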